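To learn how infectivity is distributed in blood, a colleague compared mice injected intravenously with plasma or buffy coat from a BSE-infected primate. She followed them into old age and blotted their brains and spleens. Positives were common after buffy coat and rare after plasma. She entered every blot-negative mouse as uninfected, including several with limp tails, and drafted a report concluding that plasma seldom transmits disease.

The conclusion is premature, because plasma is relatively more likely to produce disease that these blots miss. Abnormal prion protein may appear only in immunostained spinal cord, even in apparently healthy old mice, and sick mice may carry transmissible disease with none detectable.

She should immunostain cervical, thoracic and lumbar cord throughout both groups and read brain and cord lesions blind against aged controls. Specific deposits count as infection, and unexplained weakness or excess lesions as suspected disease. Remaining negatives without cord are indeterminate. She should then repeat the comparison with and without suspects.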